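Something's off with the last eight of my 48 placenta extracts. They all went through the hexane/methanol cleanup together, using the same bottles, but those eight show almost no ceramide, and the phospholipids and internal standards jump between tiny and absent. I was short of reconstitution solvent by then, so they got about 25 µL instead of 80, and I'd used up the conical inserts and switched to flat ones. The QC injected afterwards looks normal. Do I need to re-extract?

Probably not. The needle most likely missed the liquid or drew mostly air. In a flat insert, 25 µL is only a millimeter or two deep, which can be below the needle's sampling height. That explains why the internal standards come and go with everything else, and the shared cleanup and normal QC argue against the chemistry or the instrument. Those extracts should have been about three times more concentrated, so most of your material is probably still in the vials.

Try one first. Since some solvent may have evaporated, dry it gently under nitrogen in its current insert and add 80 µL of the same reconstitution solvent you used for the others. Vortex, sonicate for about five minutes, and transfer it to a conical insert. Spin briefly or tap out any bubble in the tip, then inject. If the internal standard areas return to the range of the other 40, do the remaining seven. If you cannot get conical inserts, use high-recovery vials, or check that 80 µL of a standard injects reproducibly from a flat insert. Only lower the needle if you know its clearance.

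If the signal is steady but still low, the 25 µL may not have dissolved the whole film. Rinse the original drying tubes, if you still have them, with about 200 µL of 2:1 chloroform/methanol, combine each rinse with its extract in glass, then dry and reconstitute in 80 µL. This is worth doing from the outset if the tubes are at hand. Re-extract only if the standards remain low after that, and include two or three of the good samples for comparison.

Meanwhile, keep the eight tightly capped at −20 °C or colder, with fresh caps on the pierced vials. Rerun them between QCs, alongside a few earlier extracts, and discard the first injections' data. Internal standards added before extraction will correct for the small amount those injections consumed.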